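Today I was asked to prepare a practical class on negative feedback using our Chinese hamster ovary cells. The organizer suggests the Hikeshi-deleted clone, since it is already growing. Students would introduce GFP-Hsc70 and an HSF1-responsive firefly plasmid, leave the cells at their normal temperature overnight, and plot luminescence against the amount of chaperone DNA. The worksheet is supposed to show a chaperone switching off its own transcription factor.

Their curves could slope upward. This clone cannot import Hsc70 properly, and adding more mainly loads the cytoplasm, where it may keep luciferase working longer while nuclear HSF1 goes unrestrained. I need Hsc70 bearing a classical nuclear localization signal, which importin-α/β can deliver. The original plasmid and an export-tagged version will become location controls. Neither the upward slope in hamster cells nor its explanation is established, so I will rehearse all three dose curves, inspect the fluorescence, and confirm by qPCR that dimmer wells also contain less HSF1 target RNA.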